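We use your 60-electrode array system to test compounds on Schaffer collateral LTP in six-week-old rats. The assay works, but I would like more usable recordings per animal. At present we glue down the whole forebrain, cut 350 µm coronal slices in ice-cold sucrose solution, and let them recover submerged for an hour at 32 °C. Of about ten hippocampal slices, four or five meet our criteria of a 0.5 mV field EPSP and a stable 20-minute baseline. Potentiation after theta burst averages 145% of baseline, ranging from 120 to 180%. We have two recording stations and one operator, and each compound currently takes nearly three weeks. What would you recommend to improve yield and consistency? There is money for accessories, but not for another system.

I'd change the cutting plane first. Coronal slices are near transverse only in dorsal hippocampus, so several of your ten probably have poorly preserved Schaffer collaterals. In order of priority:

1. Dissect out both hippocampi, support them in agar and cut 350 to 400 µm transverse slices. Use a consistent dorsal to middle region, since ventral slices show weaker LTP and may be widening your range.
2. Buy an interface holding chamber and allow 90 to 120 minutes of recovery. Compare it with submerged recovery within the same rats. If yield stays low, try cutting in ordinary cold ACSF, since sucrose can reduce LTP.
3. Keep perfusion near 3 mL/min or faster at 30 to 32 °C with an inline heater. Perforated arrays with gentle suction are a good purchase if your system accepts them, as they improve contact and oxygenation.
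4. Standardize electrode spacing and stimulate at 40% of the maximal slope. Reject weak slices at the input-output curve, before spending time on a baseline.
5. Add automated perfusion valves and stagger the stations by 30 minutes.

At roughly two hours per recording, two stations will manage about eight slices daily, so there is little gain beyond that yield. Run vehicle and compound in every animal, alternating stations, so that differences between rats largely cancel. Recheck a reference compound before resuming screening.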